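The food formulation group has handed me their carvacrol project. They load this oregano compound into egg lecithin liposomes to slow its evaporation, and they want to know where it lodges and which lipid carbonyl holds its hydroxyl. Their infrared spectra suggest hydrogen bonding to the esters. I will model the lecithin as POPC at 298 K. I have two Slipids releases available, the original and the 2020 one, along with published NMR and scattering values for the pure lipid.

My answer depends on where the model puts the esters. I am tempted by the update's better glycerol order, but it comes with about four times the sn-1 order error and with esters at a common depth. Area per lipid and overall order error barely respond, so neither can decide this. I will start from the original and check it as follows.

1. I will run solute-free bilayers with both releases under identical settings, using Verlet lists, particle-mesh Ewald, dispersion corrections and both cutoffs at 1.4 nm.

2. For every hydrogen I will calculate S = ⟨3cos²θ − 1⟩/2, where θ is the angle between its C–H bond and the bilayer normal. I will average absolute deviations from NMR separately for headgroup plus glycerol, sn-1 and sn-2.

3. At C2 and C3, I will flag hydrogens on one carbon that differ by more than 0.02. Such splitting in sn-1 is an artifact I expect from the update. Neither release gets the top of sn-2 quite right.

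4. I will plot each ester's density and find its mean distance from the bilayer center. I need |z(sn-2)| − |z(sn-1)| to be positive beyond its block-averaged uncertainty. This and upper-chain order matter most, because overlap warns of wrong backbone conformations. The sn-1 terminal methyl should be deeper too.

5. I will compare head-to-head and Luzzati thicknesses with experiments interpolated to 298 K, taking the latter between the points where water falls to half its bulk density.

6. I will keep the release that best describes the segments carvacrol touches. If that is the original, I will report that detailed glycerol contacts remain uncertain.

The support for this preference is narrow, the ester offset is a structural expectation, and the consequences for solutes are untested. Before naming a preferred carbonyl, I will repeat the key carvacrol runs with both releases.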